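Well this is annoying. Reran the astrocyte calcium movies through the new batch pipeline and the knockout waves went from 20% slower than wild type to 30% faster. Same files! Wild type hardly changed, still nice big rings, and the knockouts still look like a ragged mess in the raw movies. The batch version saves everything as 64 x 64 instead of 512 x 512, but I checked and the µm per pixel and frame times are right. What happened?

The downsampling is almost certainly the culprit. Each new pixel covers an 8 x 8 block of old ones. A big smooth ring survives that, but along a ragged front, arrival-time gradients point in different directions and partly cancel when averaged. Speed is the inverse of the gradient's magnitude, so the wave looks both smoother and faster. Separate patches also merge into one object. When a neighboring patch lights up independently, the tracker sees the front leap forward and scores it as fast propagation. Both effects would mainly inflate the knockouts, even with perfect calibration and an identical pipeline.

To confirm it, take three movies per genotype and run the new pipeline at 512, 256, 128 and 64 pixels, redetecting waves each time and keeping all spatial settings constant in microns. If knockout speed climbs as resolution drops while wild type stays flat, you have your answer. Overlay the detected fronts on the raw movies to look for jumps and lost detail, since tidy fronts at 64 can't rule this out.

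If the pipelines still disagree at 512, check these:

- Smoothing, minimum event size and linking distance may have different defaults. Any that are set in pixels also reach eight times farther at 64, so define them in microns.
- The threshold or baseline may have changed, which matters most for dim, patchy signals. Use the same ΔF/F baseline and time each responding region at half its own peak.
- The speed definition may differ. Growth in area or distance to the farthest active pixel works for rings, but counts independent events as spread.

For the real analysis, go back to the originals and use full resolution, or the coarsest binning at which both genotypes still match their values at finer resolutions. Measure local speed along continuous fronts, excluding new origins and mergers. If the knockouts have no traceable fronts, use onset delays between neighboring cells and check that they are more orderly than shuffled timings.

Don't treat the original 20% slowing as settled until it passes those checks and survives a second onset detector, since ragged waves can fool the old method too. If the ranking flips with pixel size, report it as scale-dependent. I'd also report initiation sites per movie, the fraction of cells recruited and the distance traveled, summarized per animal or culture. The fragmentation may well be a stronger phenotype than the speed.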